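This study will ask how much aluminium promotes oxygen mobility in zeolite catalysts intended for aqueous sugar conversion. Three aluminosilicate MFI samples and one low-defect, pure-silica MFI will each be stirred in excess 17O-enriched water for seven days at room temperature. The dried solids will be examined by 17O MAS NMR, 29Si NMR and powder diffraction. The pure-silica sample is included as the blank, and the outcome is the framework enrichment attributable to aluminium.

The usual analysis would treat the blank's signal as surface label or leftover water and set its framework exchange to zero. That would credit aluminium with exchange that silica undergoes unaided. Hydrophobic zeolites without detectable silanols can replace roughly 10–50% of their oxygen during a week's stirring, with little change in diffraction or 29Si spectra. We expect about a third for MFI, but preparations vary, so we will measure it.

All four solids will receive identical agitation and drying at 80 °C. We will obtain each enrichment, x, from mass-normalised, short-flip-angle 17O MAS intensities against a known standard that has never been wet. Triple-quantum MAS, which excludes mobile water, will confirm Si–O–Si labelling.

For every sample, including the blank, we will calculate f = (x − x0)/(xw − x0), where x0 is the initial framework fraction and xw is the water's. We will report each f and its difference from the pure-silica value, treating differences of a few percentage points as unresolved. These values will not be converted into rates, because uptake can plateau. Diffraction and 29Si NMR will assess damage only.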